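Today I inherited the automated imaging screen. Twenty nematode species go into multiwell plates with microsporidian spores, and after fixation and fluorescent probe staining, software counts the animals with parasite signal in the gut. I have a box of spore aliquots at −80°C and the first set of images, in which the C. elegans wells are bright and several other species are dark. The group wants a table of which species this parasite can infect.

What would a dark well mean? Either the worm resists this parasite, or these particular spores could not infect it. Freezer storage can remove infectivity for a borderline host while C. elegans still lights up, so my bright wells cannot settle the matter. Better imaging will not find an infection that never began.

I can keep the positives, then, but every dark species needs spores purified that morning and never frozen. I will keep infected cultures going and synchronize larvae for purification day. After filtering and counting, I will dose all species equally, with two strains each, a higher dose, C. elegans wells and spore-free wells. Duplicate plates at 23°C let me fix at 72 and 120 hours. If the panel needs several runs, each gets its own purification and controls.

I know this concern rests on very little evidence. To see whether frozen stock could serve later, I will test one preparation before and after storage, at identical doses on the same strains, including the weakest host I find. Wells that stay dark go down as "no infection detected," with spore history and counts.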